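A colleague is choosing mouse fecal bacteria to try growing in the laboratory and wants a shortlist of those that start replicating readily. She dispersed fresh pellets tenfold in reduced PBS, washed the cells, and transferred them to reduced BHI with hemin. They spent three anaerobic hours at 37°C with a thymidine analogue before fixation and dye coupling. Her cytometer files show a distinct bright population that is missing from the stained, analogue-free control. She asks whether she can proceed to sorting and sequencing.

A hasty review would mistake the tenfold PBS dilution for a fatal flaw and make her repeat a sound experiment. EdU labeling does collapse when bacteria are incubated in diluted fecal supernatant alone, which probably cannot support replication. That situation calls for an equal volume of reduced broth.

Her cells, however, met the buffer only during preparation. They were labeled in reduced BHI, where incorporation is good, and her control shows that the bright population depends on EdU. Adding fecal supernatant would not be expected to strengthen it. Broth does make the readout one of replication potential, but that is exactly what she needs for choosing organisms to culture.

She should go ahead. She can subtract the control's positive fraction from her sample's, then estimate sorting time as cells wanted divided by the product of that corrected fraction, event rate and recovery. As usual, she should sequence the starting material, incubated community, sorted positives and sheath fluid, judging enrichment against the incubated community. Her shortlist will favor abundant, fast growers and may omit species that grow without labeling.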